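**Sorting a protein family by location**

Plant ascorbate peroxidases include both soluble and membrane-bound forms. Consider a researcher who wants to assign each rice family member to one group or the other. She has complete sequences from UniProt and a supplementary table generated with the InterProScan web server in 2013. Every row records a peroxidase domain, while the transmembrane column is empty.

Reading the empty column as "soluble" would misplace any anchored forms. At that date, sequences exactly matching UniProt could receive domain annotations without transmembrane predictions, a gap attributed to licensing.

The remedy is a fresh calculation, most simply by running TMHMM itself. Within InterProScan, confirm that the predictor is available and disable precalculated lookup. Failing that, make one conservative substitution in a working copy, away from termini, hydrophobic stretches and catalytic motifs, and record it. Documentation is sparse and versions differ, so include a known UniProt membrane protein, edited and unedited, as a control.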